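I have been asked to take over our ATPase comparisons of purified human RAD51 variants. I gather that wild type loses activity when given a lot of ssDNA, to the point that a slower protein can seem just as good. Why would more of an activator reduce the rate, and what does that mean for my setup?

I cannot give a settled reason. The extra DNA might change the filaments, or the stock might bring in an inhibitor such as EDTA. The effect itself is real with 2 μM protein, long circular ssDNA and 1 mM magnesium, where it can erase a difference of almost twofold.

Fortunately, I can choose conditions without knowing the mechanism. My default should be 3 nucleotides per protomer.

To see how our own reagents behave, I will test wild type and each variant at 2 μM with 1 mM ATP and ratios of 0, 1.5, 3, 6 and 30, adding more if rates are still rising. Storage buffer will be low and identical throughout. Only a wild-type plateau with an unchanged gap would let me use excess DNA for that variant. A drop or a smaller gap sends me to the wild-type optimum. Even overlapping peaks will leave me needing a binding assay.

I will start with 2 μM RAD51 and 6 μM nucleotides, and fit turnover from an ATP series there.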